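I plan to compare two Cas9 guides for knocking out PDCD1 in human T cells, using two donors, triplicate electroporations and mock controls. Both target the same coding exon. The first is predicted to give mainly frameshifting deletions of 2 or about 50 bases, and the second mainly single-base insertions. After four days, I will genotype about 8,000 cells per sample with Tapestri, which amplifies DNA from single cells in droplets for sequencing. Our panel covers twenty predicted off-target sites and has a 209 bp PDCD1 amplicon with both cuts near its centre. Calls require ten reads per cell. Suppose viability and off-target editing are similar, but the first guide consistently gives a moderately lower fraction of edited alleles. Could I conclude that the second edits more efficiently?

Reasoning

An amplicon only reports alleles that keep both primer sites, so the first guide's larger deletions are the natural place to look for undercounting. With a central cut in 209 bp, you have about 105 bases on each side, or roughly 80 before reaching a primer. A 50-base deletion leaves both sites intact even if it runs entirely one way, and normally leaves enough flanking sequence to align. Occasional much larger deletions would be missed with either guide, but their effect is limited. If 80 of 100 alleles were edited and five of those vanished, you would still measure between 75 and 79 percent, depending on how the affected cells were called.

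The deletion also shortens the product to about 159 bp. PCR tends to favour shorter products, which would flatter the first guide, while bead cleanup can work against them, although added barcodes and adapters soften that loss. Which effect wins matters, because only the first guide should make many such products. That cannot be calculated from your design. Experiments suggest that droplet assays can under-report deletions longer than about 40 bases in short amplicons, although the evidence is limited and the cause unsettled.

Would the ten-read threshold protect you? A cell could pass on its other allele alone, while one with two poorly recovered alleles would disappear. Suppose both guides edit 80 percent of alleles, and long deletions make up 30 percent of the first guide's edits. Missing them gives 56 percent if they are scored as unedited, or about 74 percent if they are excluded. That gap would recur in every replicate, and mocks could not reveal it.

You could not conclude from this result alone that the second guide is more efficient. Save DNA from the same samples for bulk sequencing, compare edited fractions and deletion lengths between the assays, and rank the guides only if the gap persists. The bias is uncertain for your amplicon, but could explain the whole difference.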